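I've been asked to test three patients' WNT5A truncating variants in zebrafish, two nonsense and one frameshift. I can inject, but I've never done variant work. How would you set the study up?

I'd compare each variant with wild-type human WNT5A by mRNA injection, testing for both lost activity and dominant interference.

1. Check whether each is predicted to trigger nonsense-mediated decay, because injected RNA could produce protein the patient barely makes.
2. Build the exact variants, untagged, in pCS2+, including the frameshift's whole novel tail. Similar Wnt truncations can differ in abundance and inhibitory strength. Transcribe them together.
3. Titrate wild type at the one-cell stage, around 10 to 200 pg, then compare variants at a dose giving intermediate convergent extension defects. Compare protein levels by blotting for a shared epitope.
4. Coinject each with wild type, balancing total RNA with GFP, to test interference.
5. Score axis length and myoD/krox20 staining blind, using 30 or more embryos per group in three clutches.

Too much and too little signaling both shorten the axis, so resolve ambiguous results by testing rescue of wnt5b (pipetail) mutants. If the frameshift is inactive, tail-deleted and tail-corrected versions can show whether its tail is responsible.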